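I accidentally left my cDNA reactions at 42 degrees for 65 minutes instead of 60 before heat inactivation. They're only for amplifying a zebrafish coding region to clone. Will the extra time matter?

No, the extra five minutes won't matter. Reverse transcription at 42 °C is routinely run for anywhere from 30 to 90 minutes, and the reaction is largely finished well before the hour. The cDNA is stable at that temperature, so there is no reason to repeat anything.

Carry on with the PCR as planned. Use about 1 to 2 µL of cDNA in a 50 µL reaction, keeping it below a tenth of the volume because the RT mix can inhibit amplification. A proofreading polymerase and 30 to 35 cycles is a good starting point. Store the remaining cDNA at −20 °C.

When you sequence the clones, check two or three. Zebrafish lines are quite polymorphic, so a difference from the reference shared by all of them is probably a natural variant, while one found in a single clone could be a copying error or the other allele.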